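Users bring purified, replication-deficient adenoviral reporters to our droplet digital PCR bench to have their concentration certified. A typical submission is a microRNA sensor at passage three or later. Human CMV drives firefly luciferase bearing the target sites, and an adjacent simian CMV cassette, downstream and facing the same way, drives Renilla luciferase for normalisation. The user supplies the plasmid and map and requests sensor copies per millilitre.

A quick backbone count could greatly overstate sensor copies. These promoters can recombine despite only about 61% identity, leaving little firefly gene after three passages. The resulting low firefly signal could then be mistaken for microRNA repression.

1. Map the product containing one hybrid promoter and Renilla, because it determines which digests will be informative.

2. Digest the submitted viral DNA and plasmid side by side, releasing firefly separately. New bands or a disproportionately faint firefly band reveal losses that plasmid sequencing misses.

3. Count firefly and backbone targets in both DNAs. Divide the viral firefly/backbone ratio by the plasmid ratio to correct for assay bias. Report this as a ceiling on intactness, alongside firefly copies per millilitre.

4. Return substantially deleted stocks for rebuilding with human CMV, EF1α and distinct polyadenylation signals. Unrelated promoters matter most, because divergence between relatives does not ensure stability.

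5. Test every replacement at its working passage, because few constructs have been examined and no general loss rate is known.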